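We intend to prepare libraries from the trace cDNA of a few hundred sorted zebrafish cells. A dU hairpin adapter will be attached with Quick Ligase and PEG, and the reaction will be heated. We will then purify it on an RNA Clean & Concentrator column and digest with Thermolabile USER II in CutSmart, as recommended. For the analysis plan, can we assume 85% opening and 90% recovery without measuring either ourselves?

A yield calculated from those figures would treat recovery of trace cDNA as known. The roughly 10% column loss applies to picomole amounts of a product near 100 nt, and our recovery may differ.

The procedure is still the right default. Purification followed by CutSmart digestion opens about 85% of ligated product, whereas adding USER II to a heated, twofold-diluted ligation opens about a tenth, for an unknown reason.

We will make two checks. First, we will ligate and heat a defined-length oligonucleotide under our conditions and compare direct digestion, direct digestion with 1× CutSmart, and the column procedure. Each will run on a denaturing gel beside a matched no-enzyme control, giving cleavage as 1 − (treated/untreated intensity) of the intact ligated band. Free adapter cannot substitute, because it cuts almost completely in fresh buffer even when product stays closed.

Second, we will quantify a labelled product before and after the column at our real input and length.

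Unless a direct route cuts well, we will keep the column and CutSmart digest and use our measured values in the analysis.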